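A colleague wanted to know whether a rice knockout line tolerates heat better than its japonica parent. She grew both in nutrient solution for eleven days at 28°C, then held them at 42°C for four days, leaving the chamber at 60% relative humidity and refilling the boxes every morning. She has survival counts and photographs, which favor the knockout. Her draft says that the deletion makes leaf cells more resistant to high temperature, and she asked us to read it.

The counts cannot yet support that claim, because the knockout may simply dry out more slowly. Full boxes do not guarantee hydrated shoots. Over days of severe heat, leaves can lose water faster than submerged roots supply it, and the deficit can kill.

Her unchanged humidity setting conceals a large change in drying power. Air vapor pressure deficit, in kPa, is 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), where T is in °C and RH is percent relative humidity. Her transfer raised it from 1.5 to 3.3 kPa.

The essential revision is to heat both genotypes at 60% and at near-saturated humidity, still replenishing the solution. She should expect more survivors in humid air, even though it suppresses evaporative cooling. A pilot of three and four days will help her avoid a duration at which everything lives or dies. She then needs three independent runs with about 50 seedlings per group, scored after roughly ten days of recovery.

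She should also sample spare plants for at least 36 hours of heating, since the lines may look alike until a day has passed. Each leaf is weighed fresh, turgid after overnight soaking, and dry. Relative water content is 100 × (fresh − dry)/(turgid − dry). Stomatal conductance and density will help explain any difference, and leaf and solution temperatures should be logged throughout. If plants in drier air are no hotter but lose more water and die more often, dehydration probably outweighs cooling.

Her conclusion should rest on how the genotype gap changes. If it narrows near saturation, water retention contributes. Any advantage left suggests further protection, such as quicker heat shock protein induction, which she can examine within the first half hour of heating. Evidence for the humidity effect comes from a single cultivar background, so her own runs must establish its size.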